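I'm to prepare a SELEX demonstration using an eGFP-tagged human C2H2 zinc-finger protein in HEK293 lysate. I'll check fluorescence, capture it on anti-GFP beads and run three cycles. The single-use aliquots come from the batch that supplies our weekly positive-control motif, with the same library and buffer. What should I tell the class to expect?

At first this looks like forecasting performance from mere presence, which breeds optimism whenever something further is required. Antiviral interfering particles can be plentiful yet weak, probably because many lack the genome segment that does the interfering. Glowing zinc-finger lysates also disappoint, giving motifs about one time in six, whereas wheat germ preparations manage about half.

That error needs an untested step between the sign and the outcome, and I have none. This very batch completes this very selection every week. The poor odds apply to untried preparations.

I'll tell the class to expect the usual motif, growing more enriched over the cycles. I'll thaw a fresh aliquot for each cycle, take the routine fluorescence reading and use the lysate as planned.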